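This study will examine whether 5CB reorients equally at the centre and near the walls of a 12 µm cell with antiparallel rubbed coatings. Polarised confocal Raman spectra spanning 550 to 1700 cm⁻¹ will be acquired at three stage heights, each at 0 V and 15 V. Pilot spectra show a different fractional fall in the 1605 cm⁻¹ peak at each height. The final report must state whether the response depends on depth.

A Raman intensity from a switched liquid crystal reflects both molecular orientation and a focal volume that changes with the refractive index. Because this optical change differs between depths, uncorrected off/on ratios can diverge substantially where reorientation is the same.

The primary outcome will therefore be R = (S_off/N_off)/(S_on/N_on), where S is the area at 1605 cm⁻¹ and N is the area of the polarisation-insensitive 625 cm⁻¹ band in the same spectrum. We will also tabulate the optical factor N_off/N_on, because its size cannot be assumed from other cell designs.

The reference will be accepted only if it remains constant, while S oscillates, during rotation of the laser polarisation on a uniformly aligned, untwisted sample. If no band qualifies, the report will state that the data cannot establish unequal reorientation.

Acquisition will use a thin coverslip, a small pinhole and polarisation along the rubbing axis. A companion cell will contain approximately 1 mM [Fe(bipy)₃](BArF)₂ in a 0.5 µm PMMA alignment film. Under 532 nm excitation, the depth maximum of its 1486 cm⁻¹ band will locate the interface, and intensity changes on switching will indicate focus changes. The marker will not serve as the denominator, since only a 5CB band shares the volume that produces S.

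Noise in all four areas will be propagated into each R. We will conclude that reorientation varies with depth only where the confidence interval for a difference in R excludes zero. A raw difference that disappears after normalisation will be attributed to optics, even if wall anchoring would have predicted it.

Two secondary analyses will follow. Zero-field S/N will be compared to assess initial order, and spectra at 15 V will be checked for agreement between 0° and 90° polarisation to confirm alignment along the viewing axis.

Equal R values will not be taken to exclude an anchored layer below the depth resolution, which normalisation does not improve.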